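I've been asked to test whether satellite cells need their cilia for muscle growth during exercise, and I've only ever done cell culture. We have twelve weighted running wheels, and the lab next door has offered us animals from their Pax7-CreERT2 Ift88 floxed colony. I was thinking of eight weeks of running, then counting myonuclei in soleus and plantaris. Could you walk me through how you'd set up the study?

I'd compare knockouts and controls, each running or sedentary, in two waves. Your eight weeks and muscle choices are sensible.

1. Arrange approval and training first. Ask the neighbors to teach you dosing and dissection, and practice freezing muscles from spare animals.

2. Request about 48 mice. Each wave has six runners and six sedentary mice per genotype, giving twelve per group overall. Use Cre/+, flox/flox knockouts and Cre-negative flox/flox littermates, balanced by sex. Avoid Cre-positive flox/+ mice as controls, because losing one Ift88 allele can reduce satellite cell ciliation and could hide part of a knockout effect.

3. Induce at about four months, after developmental growth. Give everyone tamoxifen, typically 75 mg/kg intraperitoneally for five days, then wait two weeks. Confirm cilia loss in a few extra mice by staining for Pax7 and ARL13B.

4. House everyone singly, with locked or no wheels for sedentary mice. After an unloaded week, use 2, 3 and 4 g in weeks one to three, 5 g for two weeks, and 6 g for the last three.

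5. Record distance daily and weight weekly. Knockouts that run less could falsely appear unable to grow. Set an exclusion rule for nonrunners beforehand, and delay load increases if running collapses.

6. Lock the wheels 24 to 48 hours before harvest. Weigh both muscles and measure tibia length for normalization. Freeze one leg's muscles in nitrogen-cooled isopentane, and fix the other's for single-fiber counts.

7. Stain sections for dystrophin and DAPI, counting only nuclei inside the dystrophin border. Also measure fiber size, since added nuclei alone don't establish growth, along with fiber type and Pax7-positive cells.

8. Analyze blind, with each mouse as one observation. The key test is the genotype by exercise interaction, accounting for sex and wave.

Check that control runners gained myonuclei in the first wave before starting the second. If the genotypes run very differently, surgical overload of the plantaris removes motivation as a variable. If you find a defect, confirm that tamoxifen-treated, driver-only mice respond normally.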